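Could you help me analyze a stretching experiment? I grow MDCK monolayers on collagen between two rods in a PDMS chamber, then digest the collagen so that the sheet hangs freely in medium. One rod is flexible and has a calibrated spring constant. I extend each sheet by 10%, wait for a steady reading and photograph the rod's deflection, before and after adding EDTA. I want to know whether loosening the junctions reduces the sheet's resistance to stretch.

Your steady force readings will answer this.

Such readings become uninformative when cells sit on a much stiffer PDMS membrane, which carries nearly all the load. In that arrangement, tissue may reveal itself by slowing recoil relative to a cell-free device. Experience with that readout is uneven, and anyone adopting it should first compare seeded and stripped devices. Your sheet hangs freely, however, so the force bending the rod passes through the cells themselves. I would proceed conventionally.

1. Confirm that no collagen bridges the gap and that the sheet remains attached to both rods.
2. Calculate force as the rod's spring constant times its deflection, and subtract the force before extension.
3. Divide that increase by sheet width and measured strain to obtain an effective stiffness in N/m.
4. Use the same waiting time throughout, and compare each sheet with its own pretreatment value.
5. Repeat with vehicle alone, recording torn sheets separately.

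A decline beyond that of the vehicle controls means that EDTA reduced resistance to stretch.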